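Move the fluorescent dyes from one set of artificial membrane bubbles to its partner, and a vigorous fusion signal can dwindle. Possibly dyes hop across without fusion, or a few bubbles merge repeatedly. Whatever the explanation, rerunning the original arrangement gives no hint of trouble.

Marine biologists meet something similar when they use RNA to decide whether plankton photosynthesise or hunt. A seasonal change can vanish under another reference database, probably because gaps in a reference resemble inactive genes. In both fields, repetition faithfully preserves the choice that shaped the answer.

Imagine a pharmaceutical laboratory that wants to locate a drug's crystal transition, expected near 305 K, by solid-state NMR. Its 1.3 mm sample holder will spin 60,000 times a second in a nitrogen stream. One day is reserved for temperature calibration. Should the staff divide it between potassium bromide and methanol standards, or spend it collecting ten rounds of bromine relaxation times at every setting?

Ten rounds would resemble ten fusion assays with unchanged labels, or ten resamplings against one database. They would narrow the error bar around whatever that thermometer says. If it reads high or low, the transition will be misplaced accordingly, and perhaps mistaken for that of another crystal form.

Dividing the day is better. Around room temperature, potassium bromide's two thermometers, its relaxation time and its resonance shift, can disagree by about 10 K. Relaxation can also overstate a temperature change by half while agreeing with the controller. The cause remains unknown, and laboratories have mixed experiences, so each should check its own instrument.

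The staff should record both bromine measurements at three or more settings, using the intended spinning rate and gas flows, then repeat with sealed methanol. They should compare absolute readings and spans separately, adopt methanol's scale if another method supports its span within 1–2 K, and report any outlier without averaging it in.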